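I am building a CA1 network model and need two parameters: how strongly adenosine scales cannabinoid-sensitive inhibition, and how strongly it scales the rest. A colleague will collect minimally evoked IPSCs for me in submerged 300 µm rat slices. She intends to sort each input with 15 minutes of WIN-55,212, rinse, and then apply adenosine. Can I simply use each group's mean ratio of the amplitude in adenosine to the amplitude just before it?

**Best answer:** Change the recordings first. Lipophilic WIN lingers after 15 minutes of exposure, so one parameter would describe synapses that are already suppressed. Ask her to apply 1 µM for just 2 minutes, at 10-12 ml/min and 32 °C. Sensitive inputs should dip by around 40%, enough to sort them, and recover after roughly five minutes of rinsing without an antagonist. She should start adenosine only when the amplitude is stable within its original baseline range. Then use your ratios. Support for this washout is limited, so have her confirm it in pilot cells.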